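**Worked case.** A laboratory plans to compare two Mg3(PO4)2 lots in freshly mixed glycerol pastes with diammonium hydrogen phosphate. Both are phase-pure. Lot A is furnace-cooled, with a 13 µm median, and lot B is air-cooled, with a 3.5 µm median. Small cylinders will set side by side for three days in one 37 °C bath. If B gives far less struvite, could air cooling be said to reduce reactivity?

Unequal curing temperature, the familiar objection, is excluded by the shared bath.

However, one material has received more of a treatment usually counted as an advantage, and such advantages can reverse when the treatment also disrupts a supporting process. Heating surfactant vesicles to speed drug uptake can reduce loading, probably by dissipating the gradient that pulls the drug in.

Here the treatment is grinding, and the supporting process is probably the inflow of water. Cooling would be blamed for a shortfall that size alone can produce.

In water-free glycerol pastes, fine powder can almost abolish struvite in favour of dittmarite while conversion stays about the same, even in small specimens. Compare the cooling methods with both lots prepared near 13 µm, adding one quarter fines to each only if injection requires it. Quantify the phases by Rietveld refinement and divide each weight fraction by its molar mass. Then calculate conversion as P/(P + 3R), where P totals the moles of struvite, dittmarite and newberyite, and R is the moles of remaining Mg3(PO4)2.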